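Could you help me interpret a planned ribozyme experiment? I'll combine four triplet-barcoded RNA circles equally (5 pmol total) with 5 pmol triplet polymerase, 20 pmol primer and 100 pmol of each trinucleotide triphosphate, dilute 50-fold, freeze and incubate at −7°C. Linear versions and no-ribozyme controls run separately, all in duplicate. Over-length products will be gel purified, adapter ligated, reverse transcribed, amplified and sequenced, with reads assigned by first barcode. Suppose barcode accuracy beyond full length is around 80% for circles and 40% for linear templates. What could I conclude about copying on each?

I first want to know what chance looks like. With four equally represented barcodes, a product that forgot its original template would match its first barcode about 25% of the time, assuming similar incorporation of the barcode triplets. In a rough mixture of faithful and random copying, 80% corresponds to nearly three quarters faithful, and 40% to about a fifth.

Could products be hopping between templates? Freezing concentrates the RNA again, so I wouldn't count on dilution to prevent that. But the pooled barcodes test this directly: indiscriminate switching or untemplated addition would pull accuracy towards 25%, so neither can dominate on the circles. The subtler possibility is that a product leaves and rebinds another circle with the same barcode. To explain the result, a long, stable duplex would have to separate completely at −7°C in magnesium-rich brine, then find its own kind on most occasions. That seems much less likely than staying attached while the ends peel, although barcodes identify template types rather than individual molecules.

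Could library preparation manufacture the result? Reverse transcriptase can run around residual circles, and PCR can make chimeras. However, gel purification and adapter ligation select against circles, and the no-ribozyme controls should expose such background. Chimeras between unrelated products would mostly lower accuracy. Provided those controls are essentially empty, I see no plausible route to a forty-point gap.

So I would conclude that extension beyond full length on circles is mostly templated by the original circle, which is good evidence for rolling circle synthesis with displacement of the product's 5′ end. On linear templates, over-length products have largely lost that connection, as expected from template switching, recombination or untemplated addition, which these percentages cannot separate. Because you selected over-length products, the figures describe that subset and don't measure overall yield or general polymerase fidelity.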